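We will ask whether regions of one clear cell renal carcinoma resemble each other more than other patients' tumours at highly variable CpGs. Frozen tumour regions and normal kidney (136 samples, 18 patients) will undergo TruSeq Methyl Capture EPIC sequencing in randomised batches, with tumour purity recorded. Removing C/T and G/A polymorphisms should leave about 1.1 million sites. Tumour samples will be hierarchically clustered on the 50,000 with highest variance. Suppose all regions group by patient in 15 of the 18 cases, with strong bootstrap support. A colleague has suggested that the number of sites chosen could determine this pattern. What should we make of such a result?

I'll start with what the sequencing reads, which is C versus T after bisulfite conversion, averaged over all the cells in a sample. An inherited C/T or G/A variant can imitate a methylation difference and would identify a patient perfectly, but those are being removed. Rarer substitutions, inherited effects on nearby methylation and any retained sex-chromosome sites can still carry identity. Even without tumour-specific patterns, I could therefore see some grouping by patient. Clear cell tumours have large, widespread methylation changes, though, so I'd expect these to contribute heavily to the most variable sites. The normal kidneys let me check, because a mainly inherited pattern would show similar patient-to-patient differences at the same sites in normal tissue.

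Could the number of sites decide it? Variance ranking doesn't use patient labels, and 50,000 sites, about 4.5% of the total, is a broad sample of strongly correlated signals. Changing that number might move a borderline region, but overturning 15 cases would require the neighbouring ranks to carry a very different structure. I think that unlikely. Bootstrapping doesn't test the cutoff itself, but reclustering on 10,000 and 100,000 sites would do so cheaply.

Cell mixture also contributes to the signal. Immune-rich or stromal regions can resemble each other across patients, which would tend to break up patient clusters. Purity alone could hardly sort samples into 15 distinct groups, although I'd check it in the three exceptions before calling them divergent subclones.

I'd take the result as good evidence that, at highly variable CpGs, regions of one tumour usually resemble each other more than they resemble other patients' tumours, and I wouldn't expect a reasonable change of cutoff to alter that. It still allows meaningful variation within tumours, and the normal tissue comparison would show how much of the resemblance was acquired by the cancer.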